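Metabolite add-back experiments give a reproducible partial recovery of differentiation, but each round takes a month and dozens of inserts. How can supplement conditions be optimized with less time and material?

I'd screen in 96-well inserts, or 6.5 mm ones if those are unavailable, with an early readout, and take only the best two conditions through the full month.

- Test timing first by supplementing early, late or throughout, since missing the commitment window can limit recovery.
- In the same run, try one-third, one and three times your current dose. For several supplements, use a fractional factorial design.
- Read lineage markers around days 7 to 10 (FOXJ1 for ciliated cells), keeping a few parallel inserts to check that they predict the final result.

Use one frozen cell batch, duplicate inserts, and untreated, unrescued and current-rescue controls. Exclude toxic doses beforehand with three days on plastic, matching pH and sodium. If recovery plateaus across doses and timings, try fresher supplement or a more permeable form.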